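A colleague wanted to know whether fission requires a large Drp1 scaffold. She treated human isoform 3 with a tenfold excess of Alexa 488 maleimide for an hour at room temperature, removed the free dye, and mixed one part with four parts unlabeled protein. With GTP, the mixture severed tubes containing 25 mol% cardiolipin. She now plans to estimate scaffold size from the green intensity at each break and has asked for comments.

Those estimates could make the working scaffolds look too small. This labeling treatment leaves Drp1 with almost no lipid-stimulated GTPase activity and can stop it binding. The unlabeled majority may have made every cut while incorporating little dye.

Before interpreting brightness, she should examine the conjugate with no unlabeled protein present. It must remain on tubes after a ten-minute incubation and a wash. It must also hydrolyze GTP faster when given 25% cardiolipin liposomes (100 µM lipid). She can measure this by malachite green at 37 °C with 1 µM protein and 1 mM GTP, comparing absolute rates with wild type. If the rate with liposomes divided by the rate without is about one, the probe fails.

She will probably need a replacement. BODIPY-FL iodoacetamide can retain stimulation, but it may cause aggregation and severing is unproven. A C-terminal monomeric EGFP fusion, mixed equally with unlabeled Drp1, can work, although GFP harms activity at either end. Labs disagree over termini and report mixed outcomes generally, so her replacement needs both tests too.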